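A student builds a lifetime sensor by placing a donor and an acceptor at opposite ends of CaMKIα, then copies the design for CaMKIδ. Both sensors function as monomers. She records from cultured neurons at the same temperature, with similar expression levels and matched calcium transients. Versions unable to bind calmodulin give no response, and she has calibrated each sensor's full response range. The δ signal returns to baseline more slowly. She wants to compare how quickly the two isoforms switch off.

**Question 1. When can copying a tagging design between isoforms create a false kinetic difference through faulty assembly?**

This can happen when the activity being reported depends on a complex of subunits. CaMKII is the standard example, because neighbours within its holoenzyme phosphorylate one another to prolong activity. Fluorophores at both ends leave CaMKIIα assembled, yet the corresponding Green Camuiβ appears to form many smaller species in cell-line lysate. The expected consequence, inferred for neurons, is a briefer response with less buildup. For such sensors, one compares size-exclusion profiles with those of singly tagged references before attributing amplitude or decay to the isoform.

**Question 2. Does that concern apply to this student's comparison?**

It does not, because both of her sensors function as monomers. Despite its similar name, CaMKI does not rely on a ring of subunits to sustain its activity. There is no holoenzyme for the tags to break up and no phosphorylation between neighbouring subunits to lose. Sizing the sensors or adding untagged partners would address a mechanism that is absent here. She can proceed with ordinary kinetic analysis.

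**Question 3. How should she analyse and report the recordings?**

She should subtract each cell's resting lifetime and set time zero at the end of stimulation. She can then fit the recovery to ΔL(t) = A exp(−t/τ), where ΔL is the lifetime change, A is its initial value and τ is the decay time. She should inspect the residuals and add a second component only if they call for one. Next, she should compare τ between groups with confidence intervals, accounting for cells that came from the same culture. Multiplying a trace by a constant leaves τ unchanged, so unequal sensor ranges do not distort this comparison. Her calibrations allow amplitudes to be compared separately.

If the difference is reproducible, she can report that CaMKIδ returns to its resting conformation more slowly under these conditions.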